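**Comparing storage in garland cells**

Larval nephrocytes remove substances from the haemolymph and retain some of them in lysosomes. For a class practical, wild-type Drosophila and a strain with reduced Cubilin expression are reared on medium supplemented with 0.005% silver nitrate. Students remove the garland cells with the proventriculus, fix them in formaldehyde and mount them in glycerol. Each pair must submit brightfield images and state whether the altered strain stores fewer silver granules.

Freshly mounted granules may be merely yellowish, and immediate photography can conceal the difference between strains. They should first be turned permanently brown with ultraviolet light.

With the mercury lamp warm, centre a cluster in brightfield under the 40x objective. Expose it through the DAPI filter for 10 seconds by the clock, close the shutter, and make a brightfield focus stack. Use camera settings chosen on a developed wild-type sample.

Every cluster receives the same treatment, whether or not granules are visible. Keep the optics and lamp intensity unchanged, avoid overlapping fields, and never search under UV, since unequal exposure produces unequal colour.

Ten seconds is a working value for a 100 W lamp. The demonstrator should check it by following a spare control through 5, 10, 20 and 40 seconds in total and selecting the point where darkening ends. Larvae reared without silver should yield no brown granules after the same exposure.

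Compare the abundance of granules, remembering that depth of colour has not been shown to track silver content.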